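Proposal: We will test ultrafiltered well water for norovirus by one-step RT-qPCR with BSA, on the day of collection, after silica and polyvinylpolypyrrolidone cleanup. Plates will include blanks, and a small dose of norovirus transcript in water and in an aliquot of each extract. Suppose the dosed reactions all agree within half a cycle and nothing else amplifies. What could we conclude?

Review: Decay during storage is the obvious objection, but same-day testing answers it. More interesting is that a concentrate enters an enzyme reaction, where accompanying material can hide a target. Humic residues can do this despite both columns and BSA. That is when T4 gene 32 protein at 25 ng/µL merits a trial, its record across laboratories being mixed.

Such interference, however, would also delay the norovirus RNA added to those extracts. In your supposed result, that RNA amplifies on time in every one, using the target's own assay. Keep the BSA mix as written, and report norovirus RNA as not detected in these extracts, stating the assay's detection limit.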